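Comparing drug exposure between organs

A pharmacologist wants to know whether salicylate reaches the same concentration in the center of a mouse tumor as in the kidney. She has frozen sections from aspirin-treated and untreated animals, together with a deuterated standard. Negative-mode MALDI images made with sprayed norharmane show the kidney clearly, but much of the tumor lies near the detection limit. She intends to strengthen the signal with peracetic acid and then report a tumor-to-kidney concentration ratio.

Establish the additive level with a closely spaced screen around 5 mM before building any calibration curve. That level can give about twice the signal, whereas 1 mM changes little and 10 mM is worse than none. A fourfold series can pass over the whole useful range, leaving the tumor center unmeasurable.

1. Prepare norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid.
2. For each mixture, dry three equal droplets of 1 mM salicylate on untreated sections of both tissues.
3. Apply 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.
4. Calculate gain as mean droplet intensity at m/z 137.02 with additive divided by that without it. Do not normalize to the deuterated standard yet, since this cancels any enhancement the two share. Compare background at m/z 154.97 and 248.96 as well.
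5. View the crystals on tissue by polarized light or electron microscopy. Strong signal accompanies fine, uniform crystals, while excess additive makes them large and irregular.
6. Select a level that coats evenly and improves signal beyond replicate variation. Resolve ties in favor of less additive.
7. Confirm that salicylate has not spread in dosed sections, that m/z 137.02 fragments to 93.03, and that untreated tissue is blank. A rise in 93.03 in ordinary spectra suggests degradation.
8. Spray the deuterated standard with the chosen matrix and calibrate the analyte-to-standard ratio separately on each tissue. If both regions fall within their calibrated ranges, divide the tumor-center concentration by the kidney concentration.

The position and width of the optimum are only loosely established. Repeat the screen whenever the matrix, analyte or spray conditions change.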